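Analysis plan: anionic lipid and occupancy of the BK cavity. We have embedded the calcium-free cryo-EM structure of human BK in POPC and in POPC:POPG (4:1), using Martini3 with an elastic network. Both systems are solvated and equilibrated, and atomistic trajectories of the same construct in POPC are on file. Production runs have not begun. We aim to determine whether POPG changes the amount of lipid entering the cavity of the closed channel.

Each membrane will be run with both a wet and a dry pore. Calcium-free BK usually dewets atomistically but can remain hydrated in Martini3. Simple solvation could therefore yield a POPG effect that disappears on drying.

For dry runs, we will delete cavity water and apply V = ½k(R − r)² to water beads alone at distances r < R from the cavity centre, with zero potential elsewhere. Starting from R = 1.1 nm, we will tune R and k until only the cavity stays dry. Because the sphere is stationary, both conditions will carry backbone restraints of 1 kJ/mol/nm².

Three independently built 30 µs replicas per combination will supply error bars. We will count water, headgroups, tails and distinct lipids within a cylinder of 1 nm radius extending 2 nm below the innermost filter residue. Lipid bead counts, multiplied by four, will be checked against atomistic heavy-atom counts.

The POPG effect will be reported separately for each condition. We will read wet as intermediate and dry as closed only tentatively, because supporting evidence is limited.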